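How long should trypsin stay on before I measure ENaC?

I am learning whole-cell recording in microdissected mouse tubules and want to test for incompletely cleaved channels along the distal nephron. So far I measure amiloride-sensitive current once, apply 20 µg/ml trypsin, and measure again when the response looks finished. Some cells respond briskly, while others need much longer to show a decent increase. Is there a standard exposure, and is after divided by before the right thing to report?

Read every cell at three minutes, including the sluggish ones. Their eventual increase may have little to do with trypsin, because current in the late connecting tubule and early collecting duct runs up on its own. Meanwhile, true activation generally reaches its height within 3–5 minutes and then drops. Waiting can therefore flatter weak responses and understate strong ones.

Replace your two measurements with continuous two-minute cycles of 4 µM amiloride and full washout. Take two cycles before treatment, then include trypsin in both solutions from time zero. For each segment and genotype, also record cells that get an enzyme-free exchange. Using amiloride-sensitive currents, calculate:

Effect = (current at +3 min / current at −1 min) − mean of that ratio in matching controls.

Keep recording beyond five minutes and superimpose the groups to look for a rapid separation. Wild-type responses can be barely distinguishable from drift, or absent in earlier segments, without the assay having failed. The exact timing has only one lab behind it, so check it with pilots first, then hold it constant.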